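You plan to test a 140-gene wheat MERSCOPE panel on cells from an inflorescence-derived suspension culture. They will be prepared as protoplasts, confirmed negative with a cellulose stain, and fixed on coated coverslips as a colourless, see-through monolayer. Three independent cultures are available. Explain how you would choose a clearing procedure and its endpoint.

The standard endpoint, transparency, comes from animal samples, and a borrowed requirement can exclude valid cases of another kind. Accepting only perfect matches to an antibody's target motif, for instance, misses imperfect sites that it also binds.

For that to happen, usable samples must be unable to meet the requirement. Wheat inflorescence sections are, probably because of their cell walls. They therefore need a timed one-day digest, an enzyme-free hold, and assessment by DAPI and autofluorescence instead of transparency.

These protoplasts have lost their walls, and the layer is see-through from the start. There is no persistently visible tissue for the rule to reject. I would use the manufacturer's cultured-cell procedure for its stated time, confirm as usual that the gel is transparent, and proceed to routine staining and loading.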